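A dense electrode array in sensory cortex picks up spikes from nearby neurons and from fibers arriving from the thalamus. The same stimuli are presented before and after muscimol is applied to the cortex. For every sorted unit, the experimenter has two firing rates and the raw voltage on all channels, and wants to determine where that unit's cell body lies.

Write the retained fraction as f = rate after / rate before. Muscimol inhibits local neurons directly, driving their f to a few hundredths.

An axon's spikes originate in the thalamus, which suggests f = 1. However, that assumes neither the relay cell nor its terminals are affected. Cortex feeds back to the thalamus, and terminals might respond to the drug. Neither explanation is established, but axonal f can be near 0.2.

A test for unchanged firing then rejects both populations. The useful quantity is f(candidate) / f(neighbors), which can be around ten where cortex is nearly silent, though it has no validated cutoff.

Since poorly inhibited local cells also score highly, separate evidence is required. A thalamic arbor drives synapses across a broad territory, so average the raw signal on all channels and require a widespread second peak lasting over 1 ms.

Finally, spikes born in the thalamus must disappear when it is silenced, which supplies confirmation. Results vary between laboratories, so measure f in your own confirmed axons.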